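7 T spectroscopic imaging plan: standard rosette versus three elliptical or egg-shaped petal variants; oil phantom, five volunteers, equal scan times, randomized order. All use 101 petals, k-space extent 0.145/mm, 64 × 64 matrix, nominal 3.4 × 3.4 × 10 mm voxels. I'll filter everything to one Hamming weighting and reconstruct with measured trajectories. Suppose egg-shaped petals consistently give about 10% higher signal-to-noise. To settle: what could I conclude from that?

The obvious alternative explanation is that petals spending less time at the edge of k-space buy signal with larger voxels. A 10% gain would need only about 5% broadening in each in-plane direction, so matching nominal voxel sizes would not be enough. However, you reconstruct to the same final Hamming weighting, over the same extent, using measured trajectories. Provided the density weights come from those trajectories, that fixes the point-spread function, and differences in sampling density show up as differences in noise.

Peripheral gaps could still cause aliasing, but 101 petals is about the Nyquist requirement for a 64 matrix, and the Hamming filter strongly suppresses the edge. Residual differences are unlikely to approach 10%, which you can document by comparing the calculated point-spread functions.

You could therefore conclude that egg-shaped petals are about 10% more SNR-efficient at matched resolution and scan time. The likely reason is that their sampling lies closer to the Hamming target, so less noise is added by reweighting. That is worth about 21% more averaging, or roughly 17% less time for equal SNR where sampling requirements allow. The conclusion applies to this protocol and target weighting, and both effective voxels will be equally larger than the nominal 3.4 mm.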